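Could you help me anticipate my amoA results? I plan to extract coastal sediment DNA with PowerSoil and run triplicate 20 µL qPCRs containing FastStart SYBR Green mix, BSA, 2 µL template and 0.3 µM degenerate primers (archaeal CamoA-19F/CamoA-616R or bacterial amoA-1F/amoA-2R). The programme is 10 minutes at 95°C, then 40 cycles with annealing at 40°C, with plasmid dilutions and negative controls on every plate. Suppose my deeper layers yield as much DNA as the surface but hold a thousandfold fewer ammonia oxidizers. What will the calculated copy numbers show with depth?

SYBR Green responds to any double-stranded DNA, so a threshold cycle measures amoA only while amoA is the main product. Annealing at 40°C is roughly 10 to 20 degrees below the usual conditions for these primers. Degenerate primers at that temperature can bind many partly matched sites in sediment DNA, as well as each other. Once extended, those products carry perfect primer sites and amplify efficiently. The hot-start enzyme prevents extension during setup, but gives no protection at each 40°C step.

A deep extract with no amoA at all would therefore probably still cross the threshold and be assigned a copy number. Because total DNA is the same at every depth, the supply of off-target sites stays roughly constant while the target falls. Background equivalent to just 1% of the surface signal would turn a thousandfold decline into about a hundredfold one, and 10% would make it about tenfold. Ammonia oxidizers are a small minority even at the surface, so background of that order is quite plausible.

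The planned controls would not expose this. Plasmid standards lack the complex DNA and can give an excellent curve, while negative controls reveal primer-dimers but not mispriming on genomic DNA. Humic inhibition could push estimates down, but PowerSoil cleanup and BSA should make that a smaller effect.

The calculated copy numbers will most likely fall far less than a thousandfold and level off at a false floor, possibly looking almost flat, with deep layers greatly overestimated. The floor may differ between primer pairs, distorting the archaeal-to-bacterial ratio too. Before running the series, annealing should be optimised on a gradient of about 52 to 60°C, with melt curves and gels of deep samples confirming products near 630 bp for archaea and 490 bp for bacteria. Plasmid diluted into deep extract would then help establish the real quantification limit.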